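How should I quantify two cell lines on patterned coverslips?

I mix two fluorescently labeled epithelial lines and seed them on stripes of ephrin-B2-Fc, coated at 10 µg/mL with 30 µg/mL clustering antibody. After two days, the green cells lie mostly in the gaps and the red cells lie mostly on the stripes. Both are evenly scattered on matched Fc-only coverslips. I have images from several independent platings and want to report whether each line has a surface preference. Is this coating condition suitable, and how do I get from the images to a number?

Your coating is suitable, and you can analyze the images you have.

Dose becomes a concern when one population avoids the stripes and another remains evenly spread. Holding cells in place can require more protein than turning them away, so the second population would deserve a test at about five times the concentration before being called unresponsive. Your red cells already collect on the stripes while the green cells avoid them. Both responses are visible at 10 µg/mL, so your question needs no stronger coating.

1. Outline the stripes without looking at the cell channels. Exclude torn or unevenly coated regions by the same rule on every coverslip.
2. Measure the total stripe area and gap area in each field, since their widths may differ.
3. Assign each cell to a surface by the center of its body, using a fixed rule for cells on a border. Keep red and green counts apart, because combining them could erase both effects.
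4. Divide each count by its surface's area to obtain D_on and D_off.
5. Calculate preference as D_on/(D_on + D_off) for each line. A score of 0.5 means no preference, a lower score means avoidance, and a higher score means accumulation.
6. Process the Fc-only images identically and confirm that both lines score near 0.5.
7. Combine fields into one score per line and condition for each independent plating. Compare ephrin with Fc within platings, and report the mean difference with a confidence interval. Individual cells are not independent replicates.

Describe the red cells as accumulating on ephrin-B2. Fixed images cannot tell you whether they stop there, move toward it, or adhere better to it. If you later want to claim arrest, track their movement by time-lapse imaging. For reporting surface preference, your present experiment is enough.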